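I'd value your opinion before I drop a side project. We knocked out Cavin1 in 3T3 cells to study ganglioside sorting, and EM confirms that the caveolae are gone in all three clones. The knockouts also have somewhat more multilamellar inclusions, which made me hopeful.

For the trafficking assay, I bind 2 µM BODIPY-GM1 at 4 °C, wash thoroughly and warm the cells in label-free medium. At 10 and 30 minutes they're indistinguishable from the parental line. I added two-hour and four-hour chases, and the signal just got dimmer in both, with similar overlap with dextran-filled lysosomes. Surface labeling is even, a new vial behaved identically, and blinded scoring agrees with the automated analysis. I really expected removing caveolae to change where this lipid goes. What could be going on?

I'd give it one more experiment, with sustained loading. Your result looks like a real negative for a single pulse, but that may not challenge the cells enough. These are the explanations I'd consider, likeliest first:

1. Caveolae may matter mainly when lipid is in excess. They bud slowly and account for little total endocytosis, so fibroblasts lacking them can handle a pulse normally yet accumulate glycosphingolipid in lysosomes after hours of loading. Cold binding supplies one small dose, and longer chases only follow that dose as it fades. Your inclusions fit a slow storage problem, though they don't prove one. The effect may not hold in every line, so it needs testing in your Cavin1 clones.

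2. The analog isn't reporting native GM1. The dye and short acyl chain alter membrane partitioning, and the probe can be metabolized or lost to the medium. Try 5 µM unlabeled GM1 with 0.2% albumin for three hours, going to 20 to 50 µM overnight if needed, then fix, permeabilize gently and stain with cholera toxin B and LAMP1. Stain unloaded cells too, in case endogenous GM1 is already accumulating.

3. The clones have adapted, or 3T3 cells don't need caveolae for this. Acute Cavin1 knockdown would help distinguish these.

For the deciding experiment, keep 5 µM BODIPY-GM1, complexed with defatted BSA, on the parental line and all three clones at 37 °C in low serum for three hours, then wash and chase without probe for one hour. Add 2 µM and overnight loading to vary dose and time. Run your usual pulse alongside as a control that should still match, with unlabeled cells for autofluorescence, which inclusions can raise. Parental cells given 2 µg/mL U18666A overnight make a useful positive control for lysosomal storage.

Preload far-red dextran, because concentrated BODIPY also emits red. Strip surface label with cold 5% defatted BSA, image live, and measure both total signal and the fraction in lysosomes, since overlap coefficients can miss a change in amount. Look for a perinuclear, Golgi-like pool in parental cells, versus bright lysosomal puncta and more retained label in the knockouts.

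If all three clones separate from parental only under load, you have a project, and Cavin1 rescue is the next step. If neither labeled nor native GM1 separates them while the positive control works, I'd drop it with a clear conscience.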